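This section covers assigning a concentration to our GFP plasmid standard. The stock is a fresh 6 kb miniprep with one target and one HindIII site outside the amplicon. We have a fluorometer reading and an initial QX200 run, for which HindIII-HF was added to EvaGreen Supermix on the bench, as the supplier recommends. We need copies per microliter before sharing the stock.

Supercoiled plasmid can amplify poorly in droplets, causing intermediate fluorescence and low counts. HindIII-HF may leave most of it supercoiled in this mix at room temperature, so treat the initial value as provisional.

1. Prepare two 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. This much DNA is visible on a gel.
2. Hold one at room temperature and one at 37 °C for 15 minutes, because temperature can decide whether cutting occurs.
3. Run both on agarose beside uncut plasmid and a digest in the enzyme's own buffer. These controls locate the faster supercoiled band and the linear 6 kb band.
4. Repeat the measurement on freshly diluted stock, applying the condition that matches the digested control before generating droplets. Expect to need 37 °C. If neither matches, change enzymes or digest separately.
5. Include identically treated blanks to check that warming adds no positives.
6. Repeat the gel whenever the enzyme or mix changes, because the evidence for this behavior is limited to one formulation.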